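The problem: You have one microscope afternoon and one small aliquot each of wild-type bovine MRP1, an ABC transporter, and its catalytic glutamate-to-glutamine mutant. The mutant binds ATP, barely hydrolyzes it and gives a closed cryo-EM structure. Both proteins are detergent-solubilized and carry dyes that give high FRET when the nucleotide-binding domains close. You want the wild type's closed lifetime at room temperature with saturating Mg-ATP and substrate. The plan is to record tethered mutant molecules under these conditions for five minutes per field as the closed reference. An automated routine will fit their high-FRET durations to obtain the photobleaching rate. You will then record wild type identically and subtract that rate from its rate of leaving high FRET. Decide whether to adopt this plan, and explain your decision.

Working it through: Subtracting rates works if the wild type leaves high FRET by opening or bleaching, while the mutant leaves only by bleaching. The same dyes in the same closed geometry under the same light should bleach similarly, so that part seems sound. Tethering and detergent might affect the kinetics, but they are part of the conditions we have chosen to measure. ATP depletion is negligible with so few molecules.

What says the mutant stays closed, though? The substitution slows hydrolysis, but the domains are still held together by noncovalently bound ATP and can separate without splitting it. A closed cryo-EM structure tells us that closure is favored, not how long each visit lasts. A molecule that stays closed for thirty seconds and recloses in two would be closed about 94% of the time, yet open repeatedly in our movie. Even slow residual hydrolysis could matter over five minutes.

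The routine would count all those openings as bleaching. Our subtraction would then give the wild type's opening rate minus the mutant's. That is harmless if the mutant opens far more slowly, but nothing stated guarantees it, and MRP1 is known to be a slow enzyme. If the true lifetimes were 30 and 60 seconds, we would report 60 for the wild type. If they were similar, we would conclude that it hardly opens, and the fits could still look excellent.

Can the traces separate these events? Opening should leave a lower but nonzero FRET level, usually followed by reclosure. Acceptor bleaching leaves permanent donor-only emission, and donor bleaching extinguishes both channels. Brief direct excitation of the acceptor would settle ambiguous drops, including blinking, without using more protein.

I am confident that the subtraction is unjustified, though I cannot say how large its error would be, so I would not adopt it. Record wild type first with interleaved acceptor checks, and fit the closed dwells by survival analysis, counting real openings as events and dye loss as censoring. Use the remaining time on the mutant to confirm the closed FRET level.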